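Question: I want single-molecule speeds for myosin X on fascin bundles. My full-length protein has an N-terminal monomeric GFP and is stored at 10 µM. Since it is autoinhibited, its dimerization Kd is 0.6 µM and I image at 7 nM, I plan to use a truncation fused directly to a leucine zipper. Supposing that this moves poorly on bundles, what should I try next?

Best answer: Your reason for passing over the native protein uses its concentration in the chamber, although it spends nearly all its time over a thousand times more concentrated. Dilution changes concentration at once, but existing complexes take time to separate. A Kd tells you where the mixture will end up, and leaves the timing open.

Your protein would be 2% dimeric at equilibrium in the chamber, but it leaves the tube 84% dimeric. You could therefore start with about forty times more dimers than you expect, and another round of cloning might only replace something you already own. Autoinhibition is no bar, because you need just a minority of molecules to walk.

Try the full-length protein, preferably before making any fusion. Freshly diluted from a concentrated stock, myosin X gives enough runs without cargo or a zipper. Slow dissociation is probably why, though the lifetime hasn't been measured. Keep the stock at 10 µM, get the bundles into the chamber first, then dilute to 7 nM and load immediately. With 1 mM ATP at 30 °C, runs last about three seconds, so record at 5–10 frames per second for a few minutes. Make a new dilution for every chamber.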